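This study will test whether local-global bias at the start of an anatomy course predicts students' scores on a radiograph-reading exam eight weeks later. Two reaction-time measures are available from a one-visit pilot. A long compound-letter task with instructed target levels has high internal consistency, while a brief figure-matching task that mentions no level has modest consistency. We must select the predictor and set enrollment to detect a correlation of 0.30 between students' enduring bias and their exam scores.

Matching will be the provisional predictor, and enrollment will rest on expected retest correlation. Internal consistency would favor letters, but it counts temporary states as signal. Instructed-level bias retests around 0.3 to 0.4, whereas undirected matching may reach 0.6 to 0.7. The brief task's split-half is too imprecise to limit that forecast, even after correction.

Treating retest r as the enduring share of score variance, the observable correlation is ρ = 0.30 × √r. For 80% power at two-sided 0.05, N ≈ (2.8/atanh ρ)² + 3. This requires about 145 students at r = 0.6 and about 250 at r = 0.35.

Because support for the matching forecast is slim, we will first administer both tasks twice, eight weeks apart. Matching will interleave 32 single-match and 32 free-choice trials, with bias scored as median correct local minus global time on single-match trials. We will bootstrap participants for retest intervals and update N. If retest equals or exceeds a low split-half, we will add trials. The two tasks will not be pooled, since their biases barely correlate.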